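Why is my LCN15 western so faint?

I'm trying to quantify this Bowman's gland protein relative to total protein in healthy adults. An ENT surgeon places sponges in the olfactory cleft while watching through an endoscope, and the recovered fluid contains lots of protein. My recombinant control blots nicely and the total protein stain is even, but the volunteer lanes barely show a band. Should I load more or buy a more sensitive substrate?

Olfactory mucosa occurs in patches far up a narrow cleft, and the respiratory lining around it also makes protein-rich mucus. A sponge can therefore sit exactly where the surgeon intended and come back full of protein with little Bowman's gland secretion in it. Loading more might darken your band, but you would still be measuring that same mixture.

I would switch to a small head-down lavage. The fluid will be much more dilute, but you can expect around ten times as much LCN15 per microgram of protein, which is what counts in equally loaded lanes.

1. Warm saline to 37°C.
2. Ask the volunteer to kneel face down and rest their forehead on the floor. This lets liquid pool in the cleft, so don't assume an upright rinse or a big flush will do.
3. Put 1 mL into one nostril and have them stay still for one minute.
4. Ask them to stand while you catch what runs out.
5. Put the tube straight into liquid nitrogen, then move it to −80°C.
6. Measure total protein. Try about 2 µg per lane, or 2.5 µg/mL for ELISA, and refine with serial dilutions.
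7. Divide LCN15 concentration by total protein concentration, which cancels the added saline.

To verify the source, leave a sponge in the nostril for ten minutes to get respiratory mucus. Divide your lavage's normalized LCN15 by that sponge's value. You are hoping for enrichment of several tens of times, and posture is the first thing to check if it falls short. Record ages too, as older adults tend to read lower even with normal smell.

The evidence is slim and the explanation is unproven. Sponges might also retain LCN15 or cause plasma leakage. You can confirm the benefit by trying the two methods in opposite nostrils of a few volunteers.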